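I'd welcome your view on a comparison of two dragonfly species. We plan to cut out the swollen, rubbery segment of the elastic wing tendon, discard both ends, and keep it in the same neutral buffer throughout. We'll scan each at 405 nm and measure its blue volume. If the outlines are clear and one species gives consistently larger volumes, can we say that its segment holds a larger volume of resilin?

Unequal swelling from pH is the common concern, but your shared buffer removes it. I also considered whether something else could be supplying the light, since anything active at the chosen wavelength gets counted. Bacterial spores lacking dipicolinic acid, for instance, can appear well stocked because other substances absorb the same ultraviolet.

That requires a second material in the specimen. Froghopper and planthopper arches have one, chitinous cuticle, whose blue glow inflates resilin estimates. There, resilin needs Acridine Orange (488 nm excitation, 520–580 nm emission), and 405 nm serves for cuticle.

Your segment, though, is the textbook example of essentially pure resilin, and you are discarding the cuticular ends. So yes, larger blue volumes would mean more hydrated resilin. Scan the segments unstained, keep the settings and threshold the same, and compare the species as planned.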